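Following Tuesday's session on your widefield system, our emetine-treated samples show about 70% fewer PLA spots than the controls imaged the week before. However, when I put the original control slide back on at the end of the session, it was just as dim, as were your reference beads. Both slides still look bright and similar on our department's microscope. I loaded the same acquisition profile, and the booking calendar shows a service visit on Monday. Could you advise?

This points to a change in our microscope, most likely during Monday's service, since the beads and your original control were both dim here and your slides look normal elsewhere. Please don't interpret the 70% drop as an emetine effect, because dimmer spots will simply have fallen below your detection threshold.

The likeliest cause is reduced excitation from a misaligned lamp or light guide, or a neutral density filter or diaphragm left in the wrong position. Next would be a changed filter cube or camera port splitter, then reset camera gain or bit depth. A saved profile won't necessarily restore these.

We'll check the service report, compare the image metadata from both sessions, and measure the light at the objective. Low power would implicate the illumination path, while normal power would point to the emission path or camera. Please send one raw file from each session, and we'll confirm that the beads are back to their earlier intensity before you rebook.

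Meanwhile, keep the slides cold and dark. You shouldn't need to repeat the experiment, but do reimage treated and control slides in one session, with identical settings and one threshold, rather than rescaling Tuesday's images. Your department's microscope is fine for this if it resolves individual spots, and is the better choice if our fix takes more than a few days.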